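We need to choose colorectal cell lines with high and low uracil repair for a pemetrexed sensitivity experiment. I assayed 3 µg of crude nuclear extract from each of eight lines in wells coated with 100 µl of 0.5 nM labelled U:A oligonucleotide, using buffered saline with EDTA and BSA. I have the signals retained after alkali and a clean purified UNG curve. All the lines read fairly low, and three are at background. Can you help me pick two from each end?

Remeasure before choosing, this time with 1 µg/ml herring sperm DNA in all extract and standard wells. Your ranking may largely reflect how thoroughly each line's proteins cover the oligonucleotide. When no other DNA is offered, apparent excision is feeble and typically drops once loads exceed about 0.5 µg. The three apparent negatives could be proficient, and rescaling cannot recover their true values.

This mechanism is inferred, and the onset may vary between lines. To check yours, give those three extracts time on the substrate in the old buffer, then add excess UNG before alkali. Incomplete cleavage relative to fresh wells supports obstruction.

For the repeat, adjust competitor at 3 µg to the minimum that yields maximal cleavage without affecting UNG standards. Assay twofold dilutions of every line. Model standard signal as y = A·exp(−Bx) + C and turn off-plateau readings into activities with x = −ln[(y − C)/A]/B.

Rank the lines by activity per microgram within their proportional ranges. Take the top and bottom pairs after checking inhibitor sensitivity and confirming that lesion-free substrate remains uncut.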